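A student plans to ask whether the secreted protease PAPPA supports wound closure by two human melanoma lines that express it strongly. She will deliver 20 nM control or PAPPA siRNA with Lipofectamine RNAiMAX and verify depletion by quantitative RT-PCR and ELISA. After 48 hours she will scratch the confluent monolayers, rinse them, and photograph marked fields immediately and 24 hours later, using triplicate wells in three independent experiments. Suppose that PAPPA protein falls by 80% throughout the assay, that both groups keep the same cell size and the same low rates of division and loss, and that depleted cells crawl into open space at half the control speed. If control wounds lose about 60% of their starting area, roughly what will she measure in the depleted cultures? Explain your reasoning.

Let's put ourselves in a depleted cell at the future wound edge. We have spent 48 hours making less PAPPA and are packed among neighbours. The tip passes, the rinse removes debris and conditioned medium, and we suddenly have a free side. We polarise and start crawling. Control cells go through the same disturbance and then resume secreting PAPPA, while our supply stays 80% lower throughout, so we are still depleted when the last photograph is taken.

Could the gap stay open because there are fewer of us? If knockdown slowed division or killed cells, it could mimic poor motility. That would require an appreciable difference in cell number or coverage, but both monolayers start confluent and have the same cell size and the same low rates of division and loss. This cannot explain a difference here. Any small shared contribution from division would only nudge our closure slightly above half the control value.

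Could the controls run out of space and hide their advantage? They still have 40% of the wound open at 24 hours, so their fronts are generally still advancing freely. For a long, straight scratch, the area covered is its length multiplied by the distance the two fronts travel. Take an illustrative 500 µm gap. Each control edge advances 150 µm, closing 300 µm in total. At half the speed, each of our edges advances 75 µm, closing 150 µm.

She should therefore measure about 30% closure in the depleted cultures, with about 70% of the starting area still open, compared with 40% in controls. This assumes similar starting widths. Under the stated conditions, that halving of closure reflects slower migration and supports a role for PAPPA in wound closure by these lines.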